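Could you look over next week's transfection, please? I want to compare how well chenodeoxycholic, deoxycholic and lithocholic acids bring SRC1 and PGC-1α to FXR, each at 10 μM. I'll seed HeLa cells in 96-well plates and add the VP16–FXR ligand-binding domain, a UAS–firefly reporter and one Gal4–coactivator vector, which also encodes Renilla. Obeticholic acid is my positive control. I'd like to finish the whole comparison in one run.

Add unfused RXRα plasmid, starting near 5 ng per well. Although Gal4 provides DNA binding, FXR may still need extra partner. Otherwise, your weaker bile acids could look inactive with SRC1, and even obeticholic acid could look inactive with PGC-1α.

The requirement may vary by construct, so first titrate RXR from zero for each coactivator, keeping total DNA equal. Test vehicle, obeticholic acid and lithocholic acid, normalizing firefly/Renilla to each mix's own vehicle. Then run your full comparison at the lowest dose that gives clear, repeatable induction.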